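Estradiol growth assays are meant to show how strongly the hormone makes breast cancer cells multiply. When the medium is left unchanged for days, the response can almost vanish, probably because the cells fill it with secretions that promote growth and mute the hormone. Sparse seeding and daily replacement improve the response.

Chemists meet something similar when coating graphite from merging streams of diazonium salt and iodide. Slowing the flow thickens the film at first, but slowing it further gives less. The likely culprit is iodine, a byproduct that gathers in sluggish liquid and captures the radicals that build the coating.

In both, the outcome seems to depend on how much of the system's own output stays around.

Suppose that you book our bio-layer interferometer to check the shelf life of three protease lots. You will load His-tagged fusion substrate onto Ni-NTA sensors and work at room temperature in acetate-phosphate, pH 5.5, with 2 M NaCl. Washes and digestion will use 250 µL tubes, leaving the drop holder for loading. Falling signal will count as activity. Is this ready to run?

Your sensor also gives something off, and your vessel decides whether it stays nearby. Intact substrate, its tag loosened by acid, corresponds to the secretions and the iodine. In a tube it disperses, removing about 2.5% of the bound protein per minute. That looks like cleavage, so a spoiled lot could pass.

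Unlike the biologists and chemists, you want the buildup. In a 4 µL drop, net leaching essentially stops, probably because escaped protein rebinds, while cut fragments have no tag and still leave.

Please change the vessels before running. After loading, wash for 60 seconds in a tube without waiting for a plateau. Wash for another 30 seconds in a fresh 4 µL drop, where you should see the baseline level out. Replace that drop with 4 µL of protease, fit roughly seconds 2 to 10, and include a buffer-only run to confirm flatness.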